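Biological functions share parts, so a change aimed at one often takes out another. Consider bacterial riboswitches, RNAs that choose between two folds. Researchers swap paired bases to abolish the "go" fold while preserving the "stop" fold. Yet a handful of swaps can cripple the stop signal as well, by a mechanism still unexplained.

Or consider TKS5, a protein that docks on compartments inside cells. A standard pair of mutations removes its grip on membrane lipids and prevents docking. Separating the mutations reveals that losing lipid binding does little, whereas the other mutation disrupts a crucial protein association.

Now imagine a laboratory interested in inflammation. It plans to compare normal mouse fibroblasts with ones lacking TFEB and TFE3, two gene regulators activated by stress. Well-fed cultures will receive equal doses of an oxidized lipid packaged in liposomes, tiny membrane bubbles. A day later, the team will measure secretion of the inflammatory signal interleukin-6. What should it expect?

This plan also relies on an alteration having just one consequence, although other activities may lean on the missing parts. Stress signalling is the intended target. Swallowing the liposomes is taken for granted, as the stop fold and the protein association were. If the lipid provokes secretion, the knockouts may secrete less simply because they receive less, and the regulators would be wrongly cast as drivers of inflammation.

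Such fibroblasts can accumulate less dextran, a marker of fluid uptake, even when well fed, and gain no detectable cholesterol from liposomes. They probably sip their surroundings more slowly. Other laboratories' findings are mixed, which makes a local check essential.

The team should first try several doses and times, wash the cells, and measure the lipid by mass spectrometry, per milligram of protein. It should then give each line whatever nontoxic dose produces the same internal amount. If poor delivery explains the apparent protection, the gap in secretion should close.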